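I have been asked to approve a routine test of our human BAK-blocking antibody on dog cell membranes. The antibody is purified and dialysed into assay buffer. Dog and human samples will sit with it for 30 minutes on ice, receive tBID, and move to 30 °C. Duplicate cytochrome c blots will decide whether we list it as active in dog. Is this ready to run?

Storage additives damaging the mitochondria would be the usual concern, but dialysis takes care of that.

I am less comfortable that two related proteins face conditions chosen with only one in mind. Equal treatment can leave one much further from its best performance. Gene-finding programs show this pattern: the customary length of DNA around their training genes costs one program accuracy while another is unharmed, though the reason is unknown.

Here the inherited choice is ice, and dog BAK could be the loser. If it binds slowly, tBID will trigger irreversible release before much antibody is attached. I would list the antibody as inactive, reassured by a perfect human control. One antibody behaves this way on mouse BAK, possibly because a loop must move to uncover its site. I do not know that dog BAK will, but checking is cheap.

I will approve the plan once both species also have a pre-incubation at assay temperature: 0.1 mg/mL antibody for 30 minutes at 30 °C, completed before tBID is added. I want warmed tubes without activator too, with and without antibody, and a native gel after each pre-incubation. If cold is limiting, the warm dog samples should show more binding and less release. Whatever we list will state the pre-incubation temperature.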